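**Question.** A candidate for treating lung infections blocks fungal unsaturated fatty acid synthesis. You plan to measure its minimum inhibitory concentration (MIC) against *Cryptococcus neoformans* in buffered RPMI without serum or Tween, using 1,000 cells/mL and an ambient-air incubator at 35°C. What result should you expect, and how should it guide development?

**Model answer.** Fatty acids from the medium could bypass the block, but the usual sources, serum and Tween, are absent.

More troubling is that one sheltered environment stands for real use. A process can seem dispensable until another signal makes it limiting. In stem cell cultures, for example, a compound can spare blood vessels in plain medium yet abolish them when growth factors are added.

The missing signal here is the roughly 5% CO2 of tissue. Expect an MIC that may be misleadingly high, even off scale, inviting a wrong rejection.

Such an inhibitor can appear inactive in air yet stop cryptococcal growth in CO2, probably through membrane remodelling. This rests on one compound and related triazole findings, so measure the shift. Incubate matched plates in air and 5% CO2 at 35°C for 72 hours, each with drug-free controls. Trust a reproducible difference of at least fourfold, and make no rejection on air data alone.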